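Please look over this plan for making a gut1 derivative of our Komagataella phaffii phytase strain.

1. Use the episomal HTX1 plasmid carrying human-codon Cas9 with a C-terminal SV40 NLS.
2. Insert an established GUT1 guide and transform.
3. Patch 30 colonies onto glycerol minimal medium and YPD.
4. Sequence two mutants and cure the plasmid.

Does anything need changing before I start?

Glycerol-negative colonies arise when the nuclease enters the nucleus and cuts GUT1, and imperfect repair disrupts the gene. Their frequency is very low in this yeast when human-codon MAD7 carries the SV40 signal, and there the host's Set7 signal works far better. Your nuclease is Cas9, however, and human-codon Cas9 with SV40 edits well in K. phaffii. There is no reason to change the tag or add a comparison. Go ahead as written, and sequence two colonies that grow poorly on glycerol but normally on YPD.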